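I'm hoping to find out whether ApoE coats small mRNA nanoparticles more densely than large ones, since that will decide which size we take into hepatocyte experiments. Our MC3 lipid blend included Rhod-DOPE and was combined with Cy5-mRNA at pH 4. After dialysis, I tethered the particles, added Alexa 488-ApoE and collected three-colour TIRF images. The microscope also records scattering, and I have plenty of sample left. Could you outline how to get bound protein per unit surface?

The denominator matters most. ApoE/rhodamine looks like surface coverage, but you should expect premixed Rhod-DOPE to report volume. The dye is anionic and MC3 is cationic at pH 4, so it is probably captured inside just as the mRNA is. A uniform coat would then appear twice as dense on particles of half the radius, steering you toward small particles for no real reason.

1. Obtain radii without fluorescence. On a fresh slide, record scattering in 0–30% iodixanol, normalize to silica beads of known size, and fit radius and refractive index with a Rayleigh–Gans–Debye model. Discard poor fits and sizes where scattering no longer rises with radius. Rinse, add ApoE and image the same particles.
2. Correct both scattering and fluorescence for the evanescent field, which dims large particles. For fluorescence, divide by the particle average of exp(−z/d), where z is height and d is the intensity decay length.
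3. Treat particles without mRNA as a separate group. They may be about a tenth of the total.
4. Fit log intensity against log radius in each channel. Area gives about 2 and volume about 3. An RNA-free shell of thickness t can lift the mRNA slope to 3r/(r−t).
5. Predict how mRNA/rhodamine changes between radii with (r₂/r₁)^(a−b), where a and b are the mRNA and dye slopes. Expect little change.
6. Plot log rhodamine against log Cy5, which largely bypasses sizing error. Uniform loading gives 1 for a volume label and 2/3 for a surface label. Distrust slight declines in intensity/r³, since radius errors alone create them.
7. Prepare a batch with labelled PEG-lipid and confirm a slope near 2 against radius.
8. Compare sizes using corrected ApoE intensity divided by 4πr².

The evidence covers only MC3 formulations with median radii around 70–80 nm, and the charge explanation has not been tested directly, so let your own slopes decide.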